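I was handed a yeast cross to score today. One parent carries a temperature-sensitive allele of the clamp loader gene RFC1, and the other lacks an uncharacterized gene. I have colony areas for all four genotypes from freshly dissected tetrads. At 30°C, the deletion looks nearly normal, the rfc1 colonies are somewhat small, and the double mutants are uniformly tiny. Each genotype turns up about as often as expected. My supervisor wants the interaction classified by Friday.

Is there any reason to distrust these sizes? With a conditional replication allele, I would worry if the double mutant grew unexpectedly well, or if only an odd survivor appeared. Those cells might have regained the unstable protein, perhaps through a suppressor, and I would need a blot at restrictive temperature before interpreting them.

Here the double mutants grow worse than either parent, consistently and straight from dissection. Selection for restored protein pushes toward better growth, so it does not explain this pattern. There is no rescue to investigate, and I can score the cross normally.

I will divide each colony's area by the mean wild-type area on its plate and average by genotype. The expected double-mutant value is the product of the two single-mutant values. My interaction score is the observed value minus that product, and I will resample whole tetrads for a confidence interval.

If the interval lies below zero, I will report synthetic sickness at 30°C, with the dissection photograph and spore counts. The mechanism can be a separate project.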